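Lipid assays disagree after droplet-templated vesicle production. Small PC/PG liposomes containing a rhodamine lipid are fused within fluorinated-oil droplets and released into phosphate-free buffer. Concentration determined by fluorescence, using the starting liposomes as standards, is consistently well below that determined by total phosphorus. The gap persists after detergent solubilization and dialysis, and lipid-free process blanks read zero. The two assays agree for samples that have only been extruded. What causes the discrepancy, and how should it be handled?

The likeliest cause is selective lipid loss, probably to the oil or its interface. Rhodamine lipid and PC can both be retained less well than PG during fusion and release. The released vesicles are then richer in PG and carry less dye per phospholipid than the standards, so fluorescence underestimates their concentration. Acidic fluorosurfactants such as Krytox can extract rhodamine dyes into fluorinated oil, so the surfactant may contribute.

The controls exclude most alternatives. Detergent removes self-quenching and scattering, dialysis and blanks argue against contaminating phosphorus, and the extruded samples validate the calibration. Losing whole vesicles would lower both readings equally.

Three checks separate the remaining possibilities:

- For extraction, examine the spent oil and interfacial material for rhodamine against a lipid-free process blank. Use dye-spiked oil for calibration, since brightness depends on solvent. Loss that increases with surfactant concentration supports this explanation.
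- For dye degradation, repeat the preparation protected from light, and compare feed and product extracts by TLC. Better recovery in the dark suggests bleaching, while new fluorescent spots suggest chemical breakdown.
- For quenching by residual surfactant, spike starting liposomes into solubilized product. A smaller increase than in clean detergent indicates interference, which calls for more detergent or standard addition.

Use total phosphorus for concentration and yield, correcting for any phosphorus-free components such as cholesterol. Aim for roughly 10 to 50 nmol per tube, in triplicate. An enzymatic choline assay needs less material, but underestimates total lipid if the PC fraction has fallen. Report fluorescence per phosphorus, relative to the feed, as apparent dye retention. Avoid a universal correction factor, because retention may vary with formulation and surfactant lot.

If composition matters, compare feed and product by LC-MS with internal standards. To estimate a corrected feed, divide each target fraction by that lipid's retention relative to PG and rescale to 100%, then remeasure the product.

To reduce the dye loss, minimize oil contact time and use only as much acidic surfactant as fusion needs, or screen another label, such as an Atto 488 lipid, against phosphorus. Check any functionalized lipids separately, since they may also be depleted.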